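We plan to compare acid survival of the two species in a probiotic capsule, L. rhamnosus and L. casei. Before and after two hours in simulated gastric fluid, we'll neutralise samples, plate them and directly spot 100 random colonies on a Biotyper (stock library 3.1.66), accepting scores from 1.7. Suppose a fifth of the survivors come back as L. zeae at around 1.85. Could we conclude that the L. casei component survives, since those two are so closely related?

Most people would ask about acid carrying over and killing cells on the plate, but neutralising first deals with that.

The weaker link is translating a poor match into the matched species' closest relative. A pattern search reports which stored profile most resembles the sample, and its mistakes needn't follow the family tree. Where several species look alike, small differences in the strain or the preparation probably decide which comes top.

Here, either labelled species could be behind the L. zeae name. If those colonies are L. rhamnosus, you would understate its survival and credit acid tolerance to an L. casei that might have died completely.

Relatedness can't tell you which it is, but there is a known tendency, albeit from limited evidence. For directly spotted probiotics on this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus. Having thirteen reference spectra, against one for L. casei, doesn't ensure that it matches itself, and roughly a quarter of its colonies may be miscalled this way. That could account for your entire fifth.

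So no, you couldn't conclude that. Save the colonies from both time points, and test the weak L. zeae ones first with L. rhamnosus primers known to exclude L. zeae and L. casei. Include L. rhamnosus as a positive control, and L. zeae, L. casei and L. paracasei as negatives. Confirm positives independently, and take negatives with amplifiable DNA on to L. casei and L. paracasei assays. Calculate survival only after those assignments are made.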